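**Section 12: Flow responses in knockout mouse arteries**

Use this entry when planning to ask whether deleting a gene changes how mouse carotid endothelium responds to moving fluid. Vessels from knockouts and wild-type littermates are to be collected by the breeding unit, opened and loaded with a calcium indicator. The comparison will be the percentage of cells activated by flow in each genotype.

1. **Request approved CO₂ euthanasia for both genotypes, and exclude Pentoject.** In excised rat carotids, this pentobarbital product almost completely suppresses flow-evoked endothelial Ca²⁺ signals despite washing, while CO₂ leaves them normal. Whether mice share the effect is unsettled, so treat it as possible. Silencing both groups would conceal a genotype difference.
2. **Record any injected product by brand.** Euthatal at 200 mg/kg intraperitoneally preserves the rat response, so "pentobarbital" alone tells you too little.
3. **Stimulate with flow, then 100 nM acetylcholine.** Acetylcholine alone is insufficient, because rat arteries suppressed by Pentoject still respond to it.
4. **Use the wild types to trace faults.** Loss of both responses calls for checking damage and dye loading. Loss of flow alone calls for checking perfusion, the saline's 2 mM pyruvate and that CO₂ was used, followed by shear and the preparation.
5. **Begin the genotype comparison once CO₂-killed wild types respond to both stimuli.** Keep CO₂ for the entire cohort so that the groups stay comparable.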